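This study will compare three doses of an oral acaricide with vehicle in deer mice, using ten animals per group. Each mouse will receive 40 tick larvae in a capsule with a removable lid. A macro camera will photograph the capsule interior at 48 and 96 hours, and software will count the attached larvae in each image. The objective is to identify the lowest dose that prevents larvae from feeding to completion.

The primary endpoint will be replete larvae recovered per mouse. Differences between image counts will not be reported as efficacy, because they tend to overstate it. A camera misses concealed feeders and records dead larvae as attached, while larvae coming into view cancel out departures.

Mice will be housed singly in wire cages over water. Trays will be searched twice daily from infestation until 96 hours, and thereafter while live larvae remain feeding. Flat and replete larvae will be recorded separately.

For each dose, efficacy will equal 100 × (C − T) / C, with C the vehicle mean and T the dose mean. The calculation will be repeated on molted nymphs after about eight weeks.

The mouse will be the unit of analysis. Since a single poorly dosed animal may account for all survivors, we will report the number of mice yielding any and plot individual recoveries against plasma drug. We will verify that all controls yield replete larvae and compare the fraction of applied larvae accounted for across groups.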